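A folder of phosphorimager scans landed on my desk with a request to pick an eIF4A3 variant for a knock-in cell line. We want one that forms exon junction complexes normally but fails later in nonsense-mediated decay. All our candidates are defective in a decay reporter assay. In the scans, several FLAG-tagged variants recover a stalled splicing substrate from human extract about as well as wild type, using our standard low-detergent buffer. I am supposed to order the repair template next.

The choice depends on whether those variants really clamp RNA. In gentle buffer, eIF4A3 can recover stalled RNA simply by joining the spliceosome. A variant that arrives but never locks could look normal, and we would build the wrong line.

Empigen BB separates these states. It dislodges recruited eIF4A3, while the closed eIF4A3–MAGOH–Y14 assembly stays on RNA without any crosslink. I will do the following before ordering.

1. I will label a normal substrate and its stalled 3′ splice-site mutant, plus versions of both with a first exon of about 15 nucleotides, which leaves no deposition site. Intronless RNA is another negative.
2. I will splice for about two hours in nuclear extract supplemented with each tagged variant, wild-type eIF4A3, Y14 or the tag alone. Baits go in first because they hardly exchange later.
3. I will halve each uncrosslinked reaction. One half gets immunoprecipitated in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. The other gets that buffer plus 1% Empigen during binding and every wash. This is the deciding comparison.
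4. After proteinase K digestion and extraction, I will run the RNA beside 12% input. For each species, recovery equals (pellet − tag-only signal) / input signal × 0.12.
5. I will read the controls first. Wild-type eIF4A3 and Y14 should retain normal mRNA and full-exon stalled RNA in both buffers. Short-exon stalled RNA should appear only with eIF4A3 without Empigen. Short-exon mRNA and intronless RNA should stay near background.

I will favour a variant whose recovery of spliced mRNA in Empigen resembles wild type at similar bait levels. Resistance is established only qualitatively, for wild-type baits on one substrate family, so I must measure our own losses. A variant that disappears in Empigen might never clamp or might form a fragile core. Either way, I cannot call its assembly normal.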